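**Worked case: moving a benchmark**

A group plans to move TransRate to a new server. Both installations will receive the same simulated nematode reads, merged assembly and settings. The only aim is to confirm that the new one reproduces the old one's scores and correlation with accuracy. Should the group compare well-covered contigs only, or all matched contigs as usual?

A merged assembly makes overlapping contigs compete for reads, and competition can make a sound candidate look bad. An accurate contig nested in a longer one may lose its reads and score at the floor. Such rows can reverse the ranking of two scorers that treat them differently.

Here, however, one scorer is being compared with itself on identical input. Redundant contigs may well sink, but they should sink on both servers. If they do not, that is just the kind of discrepancy being sought.

Use all matched contigs. Plot new scores against old, calculate one Spearman correlation with accuracy for each installation, and confirm that they agree within ordinary run-to-run variation.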